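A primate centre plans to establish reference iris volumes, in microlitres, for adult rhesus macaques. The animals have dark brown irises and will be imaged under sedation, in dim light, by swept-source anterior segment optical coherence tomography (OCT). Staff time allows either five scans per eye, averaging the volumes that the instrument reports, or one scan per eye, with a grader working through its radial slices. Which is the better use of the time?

Both options turn a picture into a volume by drawing a boundary, and part of that boundary lies behind material that dims the signal. Where an edge is faint, software may stop at the last part it can detect. It is then liable to stop short on every repeat, so averaging improves precision while preserving the error.

Here the faint edges are likely to be the iris root, under pigmented tissue, and the pupil margin, against the lens. Five closely agreeing scans could therefore yield a reference value that is too low.

In older human eyes, automatic outlines can routinely cut off both regions even on clear scans, probably because pigment obscures the root and the margin blends into the lens. Iris volume falls short by about 3-3.5 µL, or 7-10%, while anterior chamber volume is only about 1% too high. In macaques this is a suspicion, and the human offset should not be borrowed.

Choose the grader. On every slice, the iris outline should reach the ciliary body junction, the pupil margin and the outer border of the posterior pigment epithelium. Have a second reader check it, then recompute the volume. Keep the automatic values for the first animals, since the paired differences will show whether macaques have an offset and how large it is.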